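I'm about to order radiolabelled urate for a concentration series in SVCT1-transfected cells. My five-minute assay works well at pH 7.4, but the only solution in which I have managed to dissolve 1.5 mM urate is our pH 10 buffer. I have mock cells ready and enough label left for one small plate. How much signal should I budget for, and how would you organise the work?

Budget for about the same tracer signal you get now. SVCT1 takes up urate roughly as well at pH 10 as at pH 7.4 over five minutes. Although about half the urate becomes dianion, deducting for that and for alkaline stress would make your forecast at least twofold too low.

Spend your remaining label on verification, because modest differences have not been excluded. Give transfected and mock cells 10 µM urate at each pH, in Krebs–Ringer solutions with equal sodium and 20 mM CAPS in the alkaline one. Include an earlier time point to check linearity, and confirm that the monolayers stay intact. Calculate clearance as (cell counts/mg protein/min)/(medium counts/µL), remove each mock background, and estimate the alkaline-to-neutral ratio with its confidence interval.

A ratio close to one clears you to run every concentration at pH 10. Obtain rates as clearance times S, then fit v = Vmax × S/(Km + S). State the pH with your constants, because both could shift without altering tracer uptake. If the ratio is far from one, settle for neutral clearance at soluble concentrations.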